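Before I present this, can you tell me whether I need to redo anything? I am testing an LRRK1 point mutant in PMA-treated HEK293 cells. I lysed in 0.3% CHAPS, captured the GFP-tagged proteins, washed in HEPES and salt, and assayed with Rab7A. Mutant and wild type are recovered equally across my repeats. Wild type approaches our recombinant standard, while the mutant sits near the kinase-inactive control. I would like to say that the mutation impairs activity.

Go ahead and report the mutant as impaired in this assay. Good recovery with weak activity can mislead when LRRK1 has been isolated in 1% Triton X-100. You used CHAPS, which, like 1% digitonin, keeps activity nearer that of recombinant protein, and your washes contained no Triton. For each repeat, calculate (phospho-Rab7A / total Rab7A) / LRRK1 signal, subtract the kinase-inactive background and express the mutant relative to wild type. CHAPS extracts only about half as much cellular Rab7A as Triton, but that is irrelevant here because you supplied the substrate.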